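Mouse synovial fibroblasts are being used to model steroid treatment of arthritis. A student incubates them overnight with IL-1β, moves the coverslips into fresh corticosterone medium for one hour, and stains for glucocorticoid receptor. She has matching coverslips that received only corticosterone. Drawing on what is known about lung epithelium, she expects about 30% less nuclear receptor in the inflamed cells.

Question 1: Does her expectation fit her protocol?

Answer: No. That figure requires IL-1β both beforehand and during the steroid hour. Moving the coverslips ends the exposure, so little or no decrease is the better starting guess.

Question 2: What should she change?

Answer: She should add pretreated coverslips whose corticosterone medium also contains IL-1β, because slowly acquired inhibition can vanish within an hour of removal.

Question 3: Must fibroblasts behave this way?

Answer: No, the evidence covers one epithelial line. She should compare cytokine before, during, throughout and never, with identical transfers.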